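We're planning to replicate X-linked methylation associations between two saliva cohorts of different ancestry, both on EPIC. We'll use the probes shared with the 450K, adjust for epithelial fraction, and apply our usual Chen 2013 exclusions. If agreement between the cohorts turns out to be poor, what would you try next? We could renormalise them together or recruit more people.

Both options leave an inherited filter unexamined. A list's omissions travel with it to each new platform, and neither more samples nor rescaling will remove the artifacts it lets through.

Chen's polymorphic list omits X and Y, probably because of its source release, even though the cross-reactive list includes them. Variants under your X probes would remain, and differing allele frequencies could masquerade as failed biological replication. That is only a suspicion until you refilter.

First count each list's entries by chromosome against the EPIC manifest, because overall losses conceal this unevenness. Then apply a recent EPIC annotation with X coverage. The 450K benchmark is around 150–180 X probes at allele frequencies above 1%, but recount for your set. If those variants explain the disagreement, discordant probes should be overrepresented among the newly flagged, and agreement should improve without them.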